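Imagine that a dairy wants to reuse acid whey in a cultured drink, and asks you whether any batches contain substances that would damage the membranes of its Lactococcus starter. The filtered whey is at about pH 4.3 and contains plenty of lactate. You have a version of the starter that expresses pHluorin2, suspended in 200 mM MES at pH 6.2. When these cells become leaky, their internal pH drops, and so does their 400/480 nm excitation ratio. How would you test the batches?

Neutralize the whey before it touches the cells, and believe no ratio until a third wavelength shows that the spectrum still has its shape. A working sensor gives you two hills with a valley between them, even when the cells are permeabilized at pH 6.2. An acidic, lactate-rich sample can dim the signal and level both hills, despite an equal volume of strong buffer. Divide one remnant by the other and you may get an alarming number or a reassuring one. Neither tells you about membranes. Acid and lactate together can also kill cells on their own.

So add NaOH until the whey reaches pH 6.2, accepting 5.5 to 6.5 for a first survey. Combine it with an equal volume of sensor suspension for half an hour. Alongside, run sterile medium, neutralized supernatants from a known producer and a non-producer, and fully permeabilized cells. Nisin at 10 µg/mL does that job for Listeria, but verify it for your starter.

Now measure emission at 520 nm, exciting at 400, 440 and 480. Is the middle reading lower than the mean of the outer two? Ask that of every well, including the ones that look unharmed. If it isn't, reject the well, measure its pH and repeat. If the signal is faint or the answer is close, compare a whole excitation scan with your controls.

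For wells that pass, take R = F400/F480. Percent intact is 100 × (R − Rpermeabilized)/(Rmedium − Rpermeabilized). Flag batches at 50% or below, and confirm them with fresh aliquots set precisely to pH 6.2. To find inhibitors that leave membranes alone, add an equal volume of rich broth to the wells and compare the four-hour gain in absorbance at 600 nm with untreated and antibiotic controls.

The evidence for peak loss is narrow and comes from Listeria, so scan your starter with raw and neutralized whey. And remember that a negative covers only the strain, dose and conditions you tested.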